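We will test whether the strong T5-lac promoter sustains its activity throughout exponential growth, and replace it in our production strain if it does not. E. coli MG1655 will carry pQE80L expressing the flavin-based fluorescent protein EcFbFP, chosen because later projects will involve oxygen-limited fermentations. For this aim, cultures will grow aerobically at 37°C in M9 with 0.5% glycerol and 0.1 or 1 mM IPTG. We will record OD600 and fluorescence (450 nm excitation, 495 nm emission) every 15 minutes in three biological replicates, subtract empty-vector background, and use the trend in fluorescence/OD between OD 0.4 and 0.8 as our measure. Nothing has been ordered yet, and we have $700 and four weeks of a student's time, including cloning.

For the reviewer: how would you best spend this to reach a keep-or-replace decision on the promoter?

EcFbFP fluoresces only when it holds an FMN molecule supplied by the cell, which matters with a promoter this strong. If the reporter reaches a tenth of cell protein, its concentration will be around 1 to 2 mM, whereas the normal flavin pool is on the order of a few tenths of a millimolar, much of it already bound to enzymes. M9 supplies no riboflavin. Cells may increase synthesis, but there is a real risk that fluorescence will track flavin supply while the promoter keeps making unlit protein. Fluorescence/OD could then fall and condemn a good promoter.

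Subtracting the empty vector handles ordinary autofluorescence, but those cells have no comparable drain on FMN. The two IPTG levels would not settle the matter either, since similar signals could reflect saturation of either induction or flavin supply. Carbon exhaustion is unlikely, because 0.5% glycerol supports growth well beyond OD 0.8, and IPTG is not consumed.

The proposed measure is also insensitive. OD 0.4 to 0.8 spans one doubling, so for a stable reporter at steady state, halving synthesis at the start would lower fluorescence/OD by only a quarter. If the reporter is still accumulating after induction, the ratio could rise even as synthesis falls. One doubling also cannot represent all of exponential growth.

These cultures are aerobic and nothing has been ordered, so the later fermentations are a weak reason to accept this ambiguity. Superfolder GFP needs no cofactor and matures quickly relative to a doubling time of roughly one and a half to two hours. The gene, cloning reagents and sequencing should cost around $300 to $450, much the same as for EcFbFP.

I recommend spending the first two weeks cloning superfolder GFP into pQE80L and the remainder on the planned replicates at both IPTG levels. Induce at low density, follow at least three doublings in well-aerated cultures, and calculate the fluorescence gained per unit time divided by OD, smoothed over about an hour. Keep the promoter unless that rate reproducibly falls by a margin set beforehand, such as 30%, while growth remains exponential. I am fairly confident this will give a usable decision within your budget.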